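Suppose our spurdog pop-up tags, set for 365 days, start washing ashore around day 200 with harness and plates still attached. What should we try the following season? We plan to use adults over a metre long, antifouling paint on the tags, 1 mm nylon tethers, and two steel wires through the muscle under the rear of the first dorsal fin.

Best answer: When a fastening comes back whole, look at the material it was fastened to. Flesh can slowly part ahead of a wire that is always being pulled, without any hardware breaking.

Your wires would sit in thin muscle, where they can migrate, probably under the trailing tag's drag. Day 200 fits the resulting losses in spurdog. Blaming the tether and buying stronger nylon would waste another season.

Shift the plates forward and put the front wire through the cartilage at the base of the first dorsal spine, preferably from your first season. Work out the depth on a similar-sized carcass. Send the front hollow needle from one flank to the other just where the spine begins, expecting extra resistance and staying clear of the hard spine and vertebrae. The rear wire still goes through muscle, parallel and one hole spacing behind.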